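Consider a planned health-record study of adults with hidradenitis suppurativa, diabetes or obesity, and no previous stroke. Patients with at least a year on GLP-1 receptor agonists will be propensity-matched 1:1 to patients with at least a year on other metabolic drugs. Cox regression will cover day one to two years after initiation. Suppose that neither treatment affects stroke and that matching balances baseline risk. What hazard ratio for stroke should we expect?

We start with equal baseline risk and no drug effect, so any systematic departure from one has to come from how we handle the records. Let's ask what each step does besides its intended job. Requiring hidradenitis and metabolic disease raises the stroke rate, and excluding previous stroke lowers it, but both apply to each arm. Matching discards some patients, which changes whom we describe and costs precision. Starting both clocks at initiation aligns the groups.

The step that deserves a closer look is the year of required treatment. We count strokes from day one, yet everyone must survive and continue treatment for a year to qualify. Early fatal strokes disappear, along with some disabling ones that end treatment. If we demanded this only of GLP-1 users, we could manufacture a benefit. Here the comparators pass through the same filter, so both arms have the same guaranteed year of survival. Absolute rates fall, while the effect on their ratio largely cancels.

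Could the filter still act unequally? It would if a stroke made people stop one treatment more often than the other, perhaps because of injections or unwanted weight loss. As a rough illustration, suppose half the strokes fall in the first year. To get an overall ratio of 0.8, we would need to retain about 40% fewer first-year cases in the GLP-1 arm, beyond any general difference in persistence. That is a large asymmetry. Diabetes treatment commonly continues after stroke, some comparator drugs would also be stopped, and nothing given points to such a gap.

We should therefore expect a hazard ratio of about 1.0, with sampling scatter. Starting follow-up at the one-year mark among patients still free of stroke is a sensible sensitivity check, but the shared treatment requirement does not by itself predict apparent protection.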